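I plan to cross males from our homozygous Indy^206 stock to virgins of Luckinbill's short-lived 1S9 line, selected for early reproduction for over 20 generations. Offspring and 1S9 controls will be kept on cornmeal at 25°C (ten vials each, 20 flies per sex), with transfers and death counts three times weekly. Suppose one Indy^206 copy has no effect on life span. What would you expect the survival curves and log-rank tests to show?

A line kept closed and selected for early reproduction for many generations can become homozygous for harmful recessive alleles, and selection does little to remove those acting late in life. Crossing it to an unrelated stock masks many of them. Your offspring will therefore carry one Indy^206 copy, but they will also get half their autosomal genes from a different background, while the controls remain pure 1S9.

Could that difference be large enough to matter? I think so. Hybrid vigour in fly life span can amount to days or weeks, comparable to what you might hope to see from Indy. Even without it, alleles from a longer-lived stock should pull the offspring above a short-lived parent. Both effects favour the cross, and the controls share neither.

So even with no Indy effect, I would expect the offspring's survival curves to lie to the right of the 1S9 curves, probably in both sexes. With about 200 flies per sex per group, the log-rank tests would probably be significant, although I can't predict the size of the gap. It would be easy to credit that to Indy by mistake.

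To isolate the mutation, cross 1S9 virgins in parallel to males with normal Indy in the same background as your mutant, ideally after backcrossing the insertion into that control stock. Those two sets of hybrids should have overlapping curves if Indy^206 does nothing.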